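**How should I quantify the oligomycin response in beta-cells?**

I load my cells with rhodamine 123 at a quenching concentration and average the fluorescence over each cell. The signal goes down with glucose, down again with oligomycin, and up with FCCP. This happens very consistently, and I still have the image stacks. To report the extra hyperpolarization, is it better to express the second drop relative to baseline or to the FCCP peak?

**Accepted answer**

Neither will make that drop interpretable. Your average contains at least ten times more mitochondrial than cytosolic light, and you are assuming that the mitochondrial part is constant. Oligomycin can dim it. A 5% dimming can look like losing half the cytosolic dye, and it can be perfectly repeatable while FCCP behaves normally.

Measure the nucleus, whose dye follows the cytosol:

1. Check that your stacks resolve nuclei and mitochondria. If they do not, leave this step uninterpreted and record again. Load 10 µg/mL for 30 minutes at 37°C, wash, and use something like a 60×, NA 1.4 objective at 0.2 µm per pixel. Capture baseline, glucose, oligomycin and 1 µM FCCP.
2. Spatially high-pass filter a copy of each stack so that mitochondria remain and diffuse light disappears.
3. Make a maximum projection of that copy over time, and draw nuclear regions clear of every mitochondrial track. Take the most care here, because a single frame misses mitochondria that wander in later.
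4. Transfer the regions to the unfiltered stack, subtract background, and divide by baseline. Confirm that FCCP raises the signal.
5. Overlay the nuclear, filtered mitochondrial and whole-cell traces. A nuclear decline indicates hyperpolarization. A decline confined to the other two is no evidence of it.

The result is semiquantitative, and differences between samples also reflect mitochondrial content and starting potential. For independent confirmation, use nonquenching TMRM at 7.5 nM with a bis-oxonol plasma membrane indicator. Getting millivolts from that requires calibration, a kinetic model, and measured mitochondrial volume fraction and dye binding.

Evidence for the dimming is limited to insulinoma lines, so use step 5 to test for it if your cells are primary. Real oligomycin responses also occur. If your nuclei stay flat, the potential may already be near its ceiling, which does not mean that the cells make no ATP.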